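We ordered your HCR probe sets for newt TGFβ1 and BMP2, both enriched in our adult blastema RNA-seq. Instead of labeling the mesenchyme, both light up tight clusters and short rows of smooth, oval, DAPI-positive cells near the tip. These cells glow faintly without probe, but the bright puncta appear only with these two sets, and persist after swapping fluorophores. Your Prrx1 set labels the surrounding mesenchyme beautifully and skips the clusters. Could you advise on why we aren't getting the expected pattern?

The probes are most likely working, and the cells are probably red blood cells. Newt erythrocytes are smooth, oval, nucleated and faintly autofluorescent, and they form rows in small vessels and clumps in vessels near the tip. In adults they can also express TGFβ1 and BMP2, though this may not hold in every newt, so check it in yours. Because bulk RNA-seq includes the blood in the tissue, your enrichment could be real without coming from mesenchyme.

Your controls support this. Puncta that need the probe and survive a fluorophore swap aren't autofluorescence, and the Prrx1 result shows that the mesenchyme has accessible RNA and that the clusters don't bind every probe set.

To confirm their identity, look for hemoglobin with an o-dianisidine stain on an adjacent section, or add an adult globin probe set to the same HCR. An endothelial marker such as CDH5 will show whether they lie inside vessels. Keep your targets in the far-red channel where possible, since red cell background is usually lower there. If the cells lack globin, thrombocytes are the next candidate, as they are also oval and nucleated, clump at wounds and are a plausible TGFβ1 source. ITGA2B would help identify them. Off-target binding is less likely with two unrelated sets, but you can test it by checking that non-overlapping halves of each set label the same cells.

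If they are red cells, go back to your RNA-seq and see whether both genes track the globins across samples. Then run the probes on a blood smear from an uninjured animal and on intact limb. Similar puncta per cell would suggest that the enrichment reflects accumulated blood, while more in the regenerate would suggest local induction or recruitment of a subset. For a check independent of the probes, purify red cells by washing blood on a 15 µm mesh and spinning the retained cells through 30% Ficoll at 100 g for 20 minutes. Check purity under the microscope, then run RT-qPCR, including controls without reverse transcriptase because these cells contain genomic DNA.

There could still be weaker mesenchymal expression, so count puncta in Prrx1-positive cells against your no-probe control at two or three stages. You can also run qPCR on blastema cells after red cell depletion, bearing in mind that perfusion may not clear clumps lodged in newly forming vessels. I'd keep both genes on your list, since signals supplied by blood could still drive blastema growth, though that needs a functional test.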